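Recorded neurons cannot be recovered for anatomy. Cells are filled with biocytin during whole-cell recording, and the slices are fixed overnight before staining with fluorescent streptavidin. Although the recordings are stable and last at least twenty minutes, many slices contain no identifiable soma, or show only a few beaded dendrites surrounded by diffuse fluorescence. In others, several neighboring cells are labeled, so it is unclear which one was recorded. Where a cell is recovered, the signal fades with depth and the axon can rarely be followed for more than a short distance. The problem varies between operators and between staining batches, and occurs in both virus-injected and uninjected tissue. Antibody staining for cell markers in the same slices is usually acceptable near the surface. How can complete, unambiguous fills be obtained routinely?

The likeliest cause is damage during pipette withdrawal, which would explain the missing somata, beaded dendrites and operator differences. Retract in small diagonal steps while watching the test pulse, until the capacitive transients disappear and an outside-out patch forms. If the soma follows, pause and go more slowly.

Labeled neighbors usually reflect biocytin spilled during the approach. Use 0.2 to 0.3% biocytin, minimal positive pressure and, if necessary, biocytin-free solution in the tip. Attempt one cell per region, and sketch its position and the slice orientation. Allow 15 to 30 minutes in ACSF afterward for diffusion and washout.

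Fading with depth suggests poor penetration. Fix overnight in fresh 4% paraformaldehyde at 4°C, wash thoroughly, and incubate with streptavidin at 1:500 in 0.3 to 0.5% Triton for 48 hours, cold and shaking. Mount recorded side up with spacers, in an index-matched medium, and clear the tissue if deep signal remains weak. Axons ending in surface bulbs were cut, so target cells at least 50 microns deep and adjust the slicing angle.

To separate these causes, add about 50 µM Alexa dye to the internal, image before and after withdrawal, and stain all operators' slices together. Cells lost at the rig implicate handling, whereas intact cells that stain poorly implicate processing. If fine axons remain faint, switch to avidin-biotin peroxidase with DAB.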